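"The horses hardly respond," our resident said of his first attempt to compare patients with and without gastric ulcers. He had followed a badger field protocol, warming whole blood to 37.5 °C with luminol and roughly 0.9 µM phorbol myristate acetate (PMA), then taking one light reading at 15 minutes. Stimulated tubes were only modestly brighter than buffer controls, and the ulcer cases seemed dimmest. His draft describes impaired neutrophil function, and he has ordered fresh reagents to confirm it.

New reagents are unlikely to help while the reading is taken some forty minutes too soon. Fifteen minutes is close to the top of a badger's response. In this mixture, a horse's response is expected to crest between about 50 and 60 minutes, so a dim tube at 15 may become very bright later. The claim of impairment should come out of the draft for now.

The remedy is to follow freshly drawn samples for no less than 90 minutes, keeping them warm and dark and measuring at 5-minute intervals. He should begin with a handful of patients and prolong the run if any has yet to start fading. That check matters because equine data are sparse, and his conditions could shift the peak.

With complete traces, he can express light per neutrophil using a count from the same blood, then test ulcer status in a mixed model with horse as a random intercept and autoregressive errors. He will then be able to see whether the ulcer cases respond less, respond later or do not detectably differ.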